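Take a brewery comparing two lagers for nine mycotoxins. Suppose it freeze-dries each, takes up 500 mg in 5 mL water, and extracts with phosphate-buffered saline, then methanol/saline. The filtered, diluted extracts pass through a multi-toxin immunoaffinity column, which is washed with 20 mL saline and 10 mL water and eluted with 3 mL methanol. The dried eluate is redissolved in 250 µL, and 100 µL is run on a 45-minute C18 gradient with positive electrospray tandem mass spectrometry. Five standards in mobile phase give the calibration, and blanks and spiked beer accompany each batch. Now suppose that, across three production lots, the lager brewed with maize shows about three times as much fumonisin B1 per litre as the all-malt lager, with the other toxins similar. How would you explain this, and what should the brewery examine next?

A fumonisin B1 molecule most plausibly enters this process in maize, where Fusarium species commonly produce it. Being water-soluble and fairly heat-stable, it can pass into the wort and survive boiling and fermentation. It waits out freeze-drying as a non-volatile solid and readily redissolves in the saline and methanol extractions.

Could it reach the electrospray alongside sugars and proteins that alter its ionisation, making the solvent standards misleading? On the column, antibody holds it while 30 mL of washes carry most of those companions away. Methanol then releases it intact, and the long gradient separates it from much of what remains. To create the whole difference, its response would have to be three times higher in one lager than in the other. After this cleanup, a residual effect of roughly 10–20% is more plausible, and a gross bias would show in the spiked beer. The molecule might also stick to glass during drying, but both lagers receive the same handling, so such losses should largely cancel in the ratio.

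The likeliest explanation is therefore a real excess of fumonisin B1 contributed by the maize, consistent with its recurrence across three lots and the similarity of the other toxins. The brewery should test retained maize and malt from those lots for fumonisins B1 and B2, sampling thoroughly because contamination is patchy. Comparing the grain inputs with wort and finished beer will show whether maize accounts for the excess. If it does, the remedy is a tighter supplier specification and screening of incoming maize.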